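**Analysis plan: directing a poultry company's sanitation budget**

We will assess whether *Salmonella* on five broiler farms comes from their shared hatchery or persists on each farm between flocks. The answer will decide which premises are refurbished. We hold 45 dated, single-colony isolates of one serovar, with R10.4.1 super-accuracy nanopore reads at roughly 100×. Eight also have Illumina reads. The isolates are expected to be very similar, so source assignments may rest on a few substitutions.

**Rationale.** Candidate SNPs will come from two callers. Clair3's `--haploid_precise` option can discard real SNPs that it mislabels as heterozygous. If a farm's distinguishing SNPs vanish from every carrier, its resident strain could look like the hatchery's, and recounting Clair3's sites would not reveal the loss. Losses in only some carriers could create false splits. We will not admit heterozygous calls wholesale, because that adds more errors than it corrects.

**Procedure.**

1. We will map to a close, complete reference. Because the better approach varies by organism, we will first compare mapping and assembly calls with the eight Illumina results.
2. Clair3 will run with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. PACU will independently call the same alignments.
3. Each caller will be filtered separately, with an initial frequency threshold of 0.8 and a quality threshold drawn from its own scores.
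4. We will combine sites across callers and isolates, then count bases at each in all 45 genomes. Positions lacking a clear majority on both strands will become N.
5. Disputed sites will be examined by rerunning Clair3 without the haploid option. Reinstating a heterozygous call will require support from both PACU and the counts.
6. Repeats will be retained wherever reads map uniquely at normal depth.
7. If recombination removal is warranted, we will run Gubbins on each call set and compare the excluded regions.

**Decision rule.** We will compare sites, alleles and trees between callers, and recommend spending only on links supported by both trees and the sampling dates. Conflicting branches will count as unresolved. Borderline clusters will be cross-checked with Medaka-polished Flye assemblies.

**Limitations.** Pooling and reinstatement have not been benchmarked, and losses may differ with our organism and Clair3 version. The Illumina subset will help expose shared basecalling errors. Mixed cultures will be excluded.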